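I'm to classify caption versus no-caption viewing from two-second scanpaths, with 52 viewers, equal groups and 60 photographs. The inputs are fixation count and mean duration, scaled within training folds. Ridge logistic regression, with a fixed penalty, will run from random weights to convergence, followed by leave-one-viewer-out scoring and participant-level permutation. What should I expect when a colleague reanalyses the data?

Leakage through scaling is the obvious worry, but the scaling uses training data only.

What catches my eye is a random start upstream of a significance test. When a fit has several places to settle, the start chooses among them, and a test built on that fit misses the alternatives. Hidden Markov models of short scanpaths behave this way, so their significance can come and go with the seed, and all seeds need reporting.

But that requires more than one optimum. Ridge logistic regression has a strictly convex loss, so every converged run reaches the same weights. My counts and durations involve no random fitting either.

I expect my colleague to get the same accuracy, and a p-value differing only by the sampling of shuffles. I'll run the analysis once, with about 2,000 permutations, and report it.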